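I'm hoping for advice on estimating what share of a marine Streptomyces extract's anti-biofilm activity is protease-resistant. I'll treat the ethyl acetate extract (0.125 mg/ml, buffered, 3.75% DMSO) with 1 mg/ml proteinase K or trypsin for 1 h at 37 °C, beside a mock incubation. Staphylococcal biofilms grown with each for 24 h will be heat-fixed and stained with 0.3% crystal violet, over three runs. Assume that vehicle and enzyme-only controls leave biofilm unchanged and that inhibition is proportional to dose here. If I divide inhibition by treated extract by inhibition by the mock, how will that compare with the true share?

Let's start with what the ratio measures. The mock contains resistant and sensitive activity, while the digest should contain only the resistant part. Both spend the same hour at 37 °C, so we have accounted for simple thermal loss. Since inhibition is proportional to dose and neither vehicle nor enzyme affects the biofilm, the ratio tracks the fraction of activity remaining.

We might worry that DMSO suppresses digestion, letting a sensitive protein survive and inflating the ratio. For that to matter, it would have to disable the enzymes almost completely, because we have eight times as much protease by mass as total extract, and a full hour. Ordinary digests use far less enzyme than substrate. Both trypsin and proteinase K tolerate 3.75% DMSO well, so a modest change in rate would leave ample capacity.

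We could also ask whether that much protein binds a small active molecule and lowers the ratio without digesting anything. The enzymes are at roughly 35 to 45 micromolar, so removing a large fraction would need binding with a dissociation constant around that range or tighter. Neither is a general carrier of hydrophobic compounds as albumin is, and nothing here suggests such an interaction. We can treat it as an unlikely source of substantial bias.

So we should expect the ratio to approximate the true protease-resistant share, within assay noise. We calculate each inhibition against the vehicle control after blank subtraction, divide treated by mock, and report the two enzymes separately because trypsin cuts fewer kinds of site. A value near one is likeliest, since ethyl acetate mainly recovers small molecules and leaves most proteins behind. That would correctly indicate resistance to these enzymes, a category that can include cyclic or modified peptides.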